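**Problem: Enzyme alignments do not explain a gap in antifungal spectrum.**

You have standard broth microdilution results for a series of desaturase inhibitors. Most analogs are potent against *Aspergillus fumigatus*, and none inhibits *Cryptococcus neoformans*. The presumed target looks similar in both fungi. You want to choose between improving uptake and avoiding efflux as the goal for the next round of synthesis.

**Remedy:** Remeasure the cryptococcal minimum inhibitory concentrations (MICs) in air and 5% CO2 before committing to either goal. Both strategies assume that the gap exists in the host. Your values come from ambient air, where this yeast can tolerate a membrane-directed compound that inhibits it at physiological CO2. You could spend months correcting a feature of the assay.

1. Dilute each analog on twin plates of MOPS-buffered RPMI at pH 7, with no lipid supplements.
2. Inoculate from a shared suspension to 1,000 cells/mL in 200 µL per well, and use gas-permeable covers.
3. Place one twin in each atmosphere for 72 hours, matching temperatures at 35°C.
4. Score full inhibition after verifying control growth and pH on each plate.

If CO2 MICs approach the *Aspergillus* values, there may be no gap to repair, and those MICs should guide analog selection. If the series fails in both atmospheres, uptake and efflux become reasonable questions, provided the species still justifies the effort. Support for this effect in desaturation inhibitors rests on a single compound, so measure every analog you intend to rank.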